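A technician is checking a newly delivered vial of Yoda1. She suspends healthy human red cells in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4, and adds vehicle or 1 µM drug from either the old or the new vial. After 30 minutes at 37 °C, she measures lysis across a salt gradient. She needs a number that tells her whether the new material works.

Opening PIEZO1 admits calcium, which activates Gardos channels, so potassium and water leave. Drier cells need more dilute saline to burst. The tonicity at half-maximal lysis, C50, therefore falls, making ΔC50 = C50(drug) − C50(vehicle) the natural measure.

In low-calcium RPMI/Albumax, that fall takes roughly 6 hours to emerge, and an early reading would mislead. Her buffer is saline with 2 mM calcium, where 30 minutes suffices. She can fit sigmoids to the existing readings. Similar negative values for both vials indicate that the new one is active.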